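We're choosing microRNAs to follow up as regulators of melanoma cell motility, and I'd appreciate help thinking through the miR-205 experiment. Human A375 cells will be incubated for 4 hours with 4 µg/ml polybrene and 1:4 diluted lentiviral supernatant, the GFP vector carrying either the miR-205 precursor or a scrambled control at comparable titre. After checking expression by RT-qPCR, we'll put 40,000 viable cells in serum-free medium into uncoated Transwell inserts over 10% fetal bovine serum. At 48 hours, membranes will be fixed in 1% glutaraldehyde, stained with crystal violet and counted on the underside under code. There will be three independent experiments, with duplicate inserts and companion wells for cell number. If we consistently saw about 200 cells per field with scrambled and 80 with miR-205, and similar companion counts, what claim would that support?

The important detail is that your scrambled cells receive the same GFP vector at comparable titre, with the same polybrene exposure. Transduction can stress cells and alter their movement, but to explain a fall from 200 to 80 cells per field it would have to affect the miR-205 group much more heavily. With the procedure matched, those effects are shared and cannot reasonably account for the gap. Similar companion counts also make reduced growth or survival an unlikely explanation, which matters in an assay lasting 48 hours.

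With expression confirmed and the result consistent across three independent experiments, you could claim that miR-205 overexpression reduces A375 Transwell migration towards serum by about 60% relative to scrambled control. Migration is the right term because the inserts have no matrix coating. Average the duplicate inserts within each experiment and report the three experiments as your replicates, alongside the companion counts.

That would be good grounds for putting miR-205 on your follow-up list as a suppressor of melanoma cell motility.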